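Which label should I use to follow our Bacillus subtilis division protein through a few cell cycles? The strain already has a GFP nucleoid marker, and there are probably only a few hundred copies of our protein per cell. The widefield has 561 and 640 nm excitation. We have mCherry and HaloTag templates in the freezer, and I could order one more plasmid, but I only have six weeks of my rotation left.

I'd use HaloTag with a Janelia Fluor ligand, and spend your order on dye. At a few hundred copies per cell, mCherry will probably bleach before you have followed several divisions, and its slow maturation leaves part of the pool dark in growing Bacillus. My first choice is JFX554 or JF549 at 561 nm. The TMR ligand also works if a neighbour has some, though it bleaches faster. JFX650 at 640 nm is worth trying if autofluorescence or phototoxicity limits you, but check that it labels well.

Make the fusion the only copy at the native locus, with a flexible linker of 10 to 15 residues, on whichever end has tolerated tags before. Compare growth and cell length with the parent, since an impaired division protein usually gives longer cells. Allow two weeks for building and checking, and make the mCherry version alongside as a fallback for snapshots and short movies.

Start by labelling exponential cells with 50 nM ligand for 20 minutes, then wash three times in warm medium. Treat the untagged parent identically to see the background. Protein made after the wash is unlabelled, so the signal per cell roughly halves each generation. For several cycles, include about 2 to 5 nM ligand in the pad and adjust against the background.

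Image on 1.5% agarose in defined medium at 30 °C, leaving an air space because Bacillus is sensitive to oxygen shortage. Try 200 to 500 ms at low power every five minutes, and take GFP less often, as blue light does more harm. An unilluminated field will tell you whether imaging slows growth.

If dye is too expensive or slow to arrive, order mScarlet-I, ideally codon optimized for Bacillus. It is brighter than mCherry and is replenished as the cells grow.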